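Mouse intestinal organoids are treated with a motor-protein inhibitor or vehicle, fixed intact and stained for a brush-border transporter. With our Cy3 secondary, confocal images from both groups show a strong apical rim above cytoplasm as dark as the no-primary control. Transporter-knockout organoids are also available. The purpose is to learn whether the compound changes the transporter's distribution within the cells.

1. Make the cytoplasmic pool visible in vehicle organoids by tyramide amplification before comparing treatments. A stain that misses this pool in controls cannot show its depletion, and even reduced delivery can keep the rim bright.
2. Following the primary, wash, postfix, reblock and incubate in 1:250 biotinylated secondary overnight at 4°C. Wash, then give 25 minutes in premixed avidin and biotinylated peroxidase, each 1:100 without azide. This recruits several enzymes per antibody.
3. Wash and develop in 1:50 fluorescent tyramide, which those enzymes deposit locally. Stop with cold Tris-saline-Tween after 20 minutes.
4. Adjust timing and antibody dilution until control cytoplasm stands clear of background but has not plateaued. Use those conditions throughout so that groups are comparable.
5. Include knockout and no-primary samples, because endogenous biotin, peroxidase and nonspecific binding can mimic a cytoplasmic pool.
6. Keep a Cy3 set for scoring the rim and for checking the benefit of amplification, which is unproven for this transporter.
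7. Describe cytoplasmic changes in relative terms, because deposited dye is not proportional to protein.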